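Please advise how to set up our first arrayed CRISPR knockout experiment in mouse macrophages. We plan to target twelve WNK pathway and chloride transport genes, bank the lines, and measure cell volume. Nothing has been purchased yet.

I would electroporate Cas9 protein and synthetic guides into immortalized bone marrow-derived macrophages (iBMDMs) and bank edited pools, which avoids vector cloning and clonal differences in size. Unless you need the inflammasome, use one parent lacking ASC, NLRP3 or caspase-1 for all targets and controls. WNK1 restrains NLRP3, and its knockouts appear to be lost from wild-type iBMDMs, probably through pyroptosis. RAW 264.7 cells are an easily purchased alternative and naturally lack ASC, though you should check that they tolerate Wnk1 loss. Primary macrophages suit confirmation but cannot give you lines.

Secure access to a nucleofector and a Coulter counter first. Then buy mycoplasma-free cells, Cas9 with nuclear localization signals, an electroporation kit, genotyping primers and two or three chemically modified guides per gene. Check expression data before ordering, since several WNK and transporter paralogues are barely expressed in macrophages. Include nontargeting and intergenic cutting controls, plus an Itgam guide so that you can optimize by CD11b staining.

Start with 200,000 cells, 40 pmol Cas9 and 100 pmol guide per 20 µL reaction, complexed for 15 minutes. Compare a few programs, aiming for over 80% CD11b loss after a week. Then edit your targets, keeping guides separate to give independent pools. Sequence around day 4, blot where antibodies allow, and freeze at least five vials early. Recheck editing after thawing, because Wnk1 knockouts in particular may be outgrown. If so, assay them freshly edited, with WNK463 as a pharmacological comparison.

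For volume, lift cells gently with EDTA and let them equilibrate in buffer at about 300 mOsm/kg. Record a baseline, then follow them for 30 minutes at about 200 or 450 mOsm/kg, reporting resting volume, peak change and percentage recovery on three separate days. Measure every buffer's osmolality and hold temperature constant. Check propidium iodide uptake, since swollen, dying cells can mimic failed recovery. Calcein fluorescence is a reasonable alternative if you need adherent cells.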